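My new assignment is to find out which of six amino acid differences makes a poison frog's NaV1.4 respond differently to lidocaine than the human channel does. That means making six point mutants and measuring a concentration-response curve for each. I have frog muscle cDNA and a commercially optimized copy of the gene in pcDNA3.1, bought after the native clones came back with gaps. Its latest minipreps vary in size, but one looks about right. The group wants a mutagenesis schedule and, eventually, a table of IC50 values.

Before making any mutants, I need a stable parent plasmid, and the best prospect is to resynthesize the gene with its DNA as far from the native sequence as I can get while preserving the protein. The uneven minipreps suggest that commercial optimization has not stopped the rearrangement, which is unsurprising for a process tuned for expression. Each mutant requires another passage through E. coli, so one good-looking miniprep is a poor foundation. A damaged clone could waste weeks or be misread as a mutation that abolishes current.

The schedule will run as follows.

1. I will obtain the true coding sequence by reading cDNA PCR products without cloning them.
2. I will assign each residue the codon with the most mismatches to the frog's own. Where choices are equal, I will avoid the one in the commercial copy.
3. I will revise any stretch that gains repeats, promoter-like motifs, very high or low GC content, or consecutive rare codons.
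4. I will divide the number of unchanged bases by the coding length and favor the smallest workable value, since nobody has established how much divergence is enough. The translated protein must match exactly.
5. Meanwhile, I will screen more colonies of the existing copy at 30 °C in a host for unstable DNA. If independent clones still rearrange, I will order the redesign with the company's optimizer turned off.
6. I will confirm that the parent survives regrowth, then make the mutants, digesting and completely sequencing every prep used on cells.
7. I will measure currents against mock transfections before adding lidocaine. Even a sound frog construct may express weakly, and I need enough signal above background to fit partial block.

This strategy has only narrow, qualitative support, so I will promise dates for the IC50 table once the parent has passed its regrowth check.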